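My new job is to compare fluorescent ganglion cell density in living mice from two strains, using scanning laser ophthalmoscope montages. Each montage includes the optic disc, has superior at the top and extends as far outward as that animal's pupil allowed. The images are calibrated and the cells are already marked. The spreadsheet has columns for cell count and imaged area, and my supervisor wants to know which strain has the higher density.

Dividing those columns would partly measure pupil size. A narrow view omits sparse peripheral retina, raising density and lowering the count even if every visible cell is marked correctly. One strain may well dilate less.

I will align all montages on the disc, intersect their usable areas across both strains, and divide each mouse's count inside that shared patch by its area. Those are the values to compare. I will show full-montage densities and coverage alongside them, and claim nothing about retina beyond the patch.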